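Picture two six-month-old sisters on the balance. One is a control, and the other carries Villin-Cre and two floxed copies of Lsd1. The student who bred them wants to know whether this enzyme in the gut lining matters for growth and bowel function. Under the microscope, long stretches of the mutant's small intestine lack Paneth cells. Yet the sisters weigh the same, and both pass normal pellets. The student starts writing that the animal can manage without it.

Before accepting that sentence, ask which Villin-Cre she used. The constitutive 9-kb Robine line misses something like ten to forty percent of the epithelium at this gene. Those patches go on absorbing and secreting, and they probably carry the mouse. Delete everywhere, using JAX 021504, and you should expect lagging weight and diarrhea. Her healthy animal may show only that partial loss is tolerable.

So what would you do? Get 021504, even when the other line is free. Cross twice to homozygous floxed mice, keeping Cre carriers as parents, and a quarter of the second generation will be knockouts. Now pause the breeding. Swiss-roll each segment from duodenum to colon in several of them and stain for LSD1, looking for positive stroma and blank epithelium. A PCR band won't tell you this. Count positive crypts over total crypts, per segment, per mouse, and expand only when that is close to zero. Weigh from day fourteen, and count again at the end.

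Laboratories don't all find the same thing, and compensation remains an inference, so check your own slides.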